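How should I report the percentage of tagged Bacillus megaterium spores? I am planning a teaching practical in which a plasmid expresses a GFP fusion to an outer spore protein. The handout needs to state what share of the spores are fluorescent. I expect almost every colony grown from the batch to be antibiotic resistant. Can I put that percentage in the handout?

Count the fluorescent spores first. In Bacillus anthracis Sterne, plasmid-borne exosporium fusions leave some spores dark, often many in bench experience, despite nearly complete marker retention. That is a reason to check your species. Select a few hundred spores in brightfield and score fluorescence against an untagged control. Plate the same batch without antibiotic, then patch colonies onto selective plates. Should dark spores clearly outnumber sensitive ones, switch to a single chromosomal copy under the native promoter, expect dimmer signal, and recount. Put the directly counted percentage in your handout.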